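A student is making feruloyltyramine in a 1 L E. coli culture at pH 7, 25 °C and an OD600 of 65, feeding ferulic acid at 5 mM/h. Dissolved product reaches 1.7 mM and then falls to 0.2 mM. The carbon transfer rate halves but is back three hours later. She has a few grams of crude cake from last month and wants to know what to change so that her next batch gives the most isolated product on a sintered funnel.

A hasty answer would treat the peak as a fault and add the old cake as seed, putting the filtration at risk.

Question 1. Why should she leave the cake out?

Seeding suppresses the peak, but crude and pure seeds alike can make the broth clog the filter. They neither raise the titer nor prevent the initial respiratory dip. She should again let the product nucleate by itself.

Question 2. Does the respiration trace call for action?

It does not, because a fall of about half that reverses within five hours is expected. A persistent fall with accumulating substrate would call for slower feeding early in a run, or harvest late in one.

Question 3. How should she collect the product and judge success?

She should vacuum-filter fresh broth through 16–40 µm glass, wash once or twice with 30–50 mL of 2% HCl, dry, and check recovery and mass purity. Evidence on seeding is sparse, so if unseeded runs fail, she can compare seeded and unseeded batches by filtration time and recovery.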